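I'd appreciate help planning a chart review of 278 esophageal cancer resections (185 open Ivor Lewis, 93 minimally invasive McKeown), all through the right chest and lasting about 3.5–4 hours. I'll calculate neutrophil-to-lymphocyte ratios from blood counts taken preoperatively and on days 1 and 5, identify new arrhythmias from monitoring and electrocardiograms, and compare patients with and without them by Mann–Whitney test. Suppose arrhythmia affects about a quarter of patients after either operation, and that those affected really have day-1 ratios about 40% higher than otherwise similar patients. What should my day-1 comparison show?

You would expect higher day-1 ratios in the roughly 70 patients with arrhythmia than in the roughly 208 without.

Pooling two operations could distort this, because open surgery may provoke a different inflammatory response. To confound the comparison, however, one operation would have to be overrepresented among the patients with arrhythmia. With a quarter affected after either procedure, both groups will be about two-thirds Ivor Lewis and one-third McKeown, so any procedural difference only adds some spread.

That spread is unlikely to hide the effect. A 40% increase is 0.34 on the natural log scale. Assuming a rough standard deviation of 0.5 to 0.7 on that scale, your groups would differ by about 3.5 to 5 standard errors, giving power of around 90% or better. The Mann–Whitney test also copes well with skewed ratios.

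The expectation therefore holds. You should see a median day-1 ratio about 1.4 times as high in the arrhythmia group, with overlapping individual values but a significant difference, probably at p below 0.01.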